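How can something be in the right place when the job is still undone? In nematode embryos, certain pairs of cells rotate around the gut, and their nuclei offer an easy way to follow them. But nuclei can reach the expected positions inside cells that never turned. Watching them exaggerates success, as can any indicator that moves independently of the outcome.

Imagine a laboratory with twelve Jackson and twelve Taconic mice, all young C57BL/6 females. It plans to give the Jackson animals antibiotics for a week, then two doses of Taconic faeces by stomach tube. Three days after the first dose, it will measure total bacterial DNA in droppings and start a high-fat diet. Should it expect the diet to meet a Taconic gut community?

Once again, the thing measured can be achieved without the thing wanted. Bacterial abundance, like a well-placed nucleus, will look right. Membership of the community, like the orientation of the cell, is another matter. The laboratory would declare success early and attribute a half-assembled community's behaviour to a complete one.

Worms cannot tell us the timetable, but in these mice it is known. Total load returns about four days after antibiotics, even with no transplant. Tube dosing, or gavage, needs about a week to reproduce the donor community. Sharing a cage does so in about a day, possibly because mice continually eat fresh droppings.

The laboratory should allow one day of plain water, then house each recipient with one untreated donor. It should sequence droppings on days one and three, comparing them with both colonies and with mice given only antibiotics. Any transfer in the opposite direction needs its own four-week pilot, since gavage can work one way and fail the other, and cage sharing is no guaranteed remedy.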